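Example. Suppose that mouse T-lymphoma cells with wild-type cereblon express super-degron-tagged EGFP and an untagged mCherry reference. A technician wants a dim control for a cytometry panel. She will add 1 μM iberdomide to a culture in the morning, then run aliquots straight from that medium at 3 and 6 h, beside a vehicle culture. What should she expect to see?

A very large dose combined with a time course calls for some thought, since an excess can continue to act after it has supposedly been removed, probably through retention in cells. When 1 μM iberdomide is washed out of such a line, EGFP rallies at 3 h only to sink by 6 h. Experiments that need the protein back therefore use about 10 nM, after which some 70% of baseline returns and stays.

That difficulty requires a withdrawal, and this plan has none. Her times are counted from addition, and the cells remain in drug until they are read.

She should expect a rapid decline, with most of the green signal gone at 3 h and somewhat under a tenth left at 6 h, relative to mCherry and vehicle. She can keep the 1 μM dose and use the 6 h aliquot as her dim control.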